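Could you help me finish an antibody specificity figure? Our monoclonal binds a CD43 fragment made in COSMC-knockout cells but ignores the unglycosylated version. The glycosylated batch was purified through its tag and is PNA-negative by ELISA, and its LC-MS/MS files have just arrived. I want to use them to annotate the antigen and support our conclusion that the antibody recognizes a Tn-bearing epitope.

Establish the antigen's glycans before naming the epitope. Cells lacking the chaperone COSMC can keep some core 1 that PNA misses and MS reveals, and your antibody could be binding that minority. Search serine and threonine for variable Hex1HexNAc1 (+365.1322 Da) together with Tn (+203.0794 Da), allowing both on one peptide. Not every lab finds it, so check your batch for m/z 366.140 and precursors 162.0528 Da above all-Tn forms. To exclude a need for core 1, repeat the binding assay with MS-verified antigen from a knockout of the synthase, C1GALT1.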